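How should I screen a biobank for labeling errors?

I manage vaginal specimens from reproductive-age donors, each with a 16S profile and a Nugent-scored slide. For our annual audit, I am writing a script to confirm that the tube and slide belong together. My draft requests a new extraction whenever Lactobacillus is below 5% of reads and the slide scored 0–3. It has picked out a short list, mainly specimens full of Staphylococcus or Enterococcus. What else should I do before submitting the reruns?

Change the expected category to 0–3 for specimens dominated by Staphylococcus or Enterococcus. That is their most common smear result, so it is poor evidence of a swap. Your rule assumes that scarce Lactobacillus reads guarantee the four points awarded for absent rods. Read fractions are not counts per field, although whether that explains these low scores is untested.

Build the audit around community subtypes. After harmonizing taxon names, compare each profile p with each VALENCIA reference centroid q using θ = Σpq / (Σp² + Σq² − Σpq). Take the best match and inspect weak matches or near ties. Keep IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) distinct from the rest of IV-C, whose scores are mixed.

Next, tabulate blinded slide scores by subtype, counting donors as well as specimens. This local check matters because the expectation rests on uncommon communities in nonpregnant US women.

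Where a pair still looks unusual for its subtype, have the slide reread with rods and cocci recorded separately. Do that before spending material on another extraction.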